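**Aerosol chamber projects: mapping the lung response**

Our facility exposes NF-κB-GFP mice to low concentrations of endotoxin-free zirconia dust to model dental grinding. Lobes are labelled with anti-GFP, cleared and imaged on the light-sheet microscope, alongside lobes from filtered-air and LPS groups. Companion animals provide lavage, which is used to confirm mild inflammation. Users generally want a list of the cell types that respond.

1. **Reserve fresh lungs for cell isolation and qPCR before fixing anything.** Three-dimensional imaging still depends on detectable GFP. A mildly inflamed lobe may be dark throughout while LPS lobes shine.
2. **Time collection by whole-lung transcripts, and sample macrophages earlier too.** Inhalation may peak on a different schedule from instillation.
3. **Allow four independent preparations per group at minimum.** Pooled lungs supply only one replicate.
4. **Purify type II cells, tissue leukocytes and lavage macrophages.** Check purity, because stray neutrophils contribute Tnf and Il1b.
5. **Measure Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz.** Normalize to Actb and Hprt, then calculate 2^(−ΔΔCt) against matching cells from air controls, since baselines differ between populations.
6. **List every population in which several genes increase reproducibly, whatever the images show.** Requiring fluorescence could discard all the true responders.
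7. **Record whether imaging agreed.** Little is known about this instrument's sensitivity to weak reporter activation, and the comparison checks it.
8. **Mark type I cells as untested.** Few survive isolation, and dark images cannot exclude them.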